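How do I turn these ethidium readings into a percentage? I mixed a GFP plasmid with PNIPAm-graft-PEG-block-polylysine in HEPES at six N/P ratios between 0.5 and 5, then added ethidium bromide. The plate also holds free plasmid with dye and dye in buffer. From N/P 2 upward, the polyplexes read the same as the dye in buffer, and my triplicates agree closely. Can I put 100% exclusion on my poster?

Rerun the plate with a DNA-free polymer-plus-dye blank at every polymer concentration before quoting a percentage. This copolymer can dim ethidium by roughly a quarter on its own, so a well that matches dye alone may still hold substantial dye-accessible DNA. Tight triplicates cannot expose that bias.

Treat each blank exactly like its sample, then report relative dye accessibility as 100 × (S − P)/(D − B). Here S is the polyplex, P its blank, D free plasmid with dye, and B dye alone. The quarter is a preliminary estimate, so rely on your own blanks.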